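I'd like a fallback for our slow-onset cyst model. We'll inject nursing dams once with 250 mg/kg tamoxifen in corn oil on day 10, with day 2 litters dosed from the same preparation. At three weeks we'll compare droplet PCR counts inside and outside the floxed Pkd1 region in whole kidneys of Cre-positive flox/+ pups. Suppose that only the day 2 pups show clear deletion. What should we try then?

Most people would suspect the tamoxifen, but success in the early litters would clear that preparation.

Look instead at the assumption that a treatment and its readout both carry over to older animals. If the effect shrinks with maturity, a method that subtracts one large count from another can lose it altogether, because the noise stays while the difference dwindles.

In this system, expect measured deletion of around 30% from day 2, under 10% from days 3 to 5, and about 1% after the first week. The exact values are uncertain, but growth doesn't account for the fall, and its cause hasn't been identified. In a heterozygote, 1% deletion moves your ratio by 0.005, against a typical standard deviation of 0.02 to 0.03. You could discard a sparsely induced model in the belief that it was never induced.

So change the measurement first. Set up a calibrated assay for the recombined Pkd1 junction, designed for 1% or less. At 1%, 100 ng of your DNA contains about 170 deleted copies, which should be countable. Combine wells to obtain at least 100 positives, giving about 10% counting error, and establish background with uninduced kidneys. Run it for every induction day, including day 2, because excised DNA can linger as circles that your inside amplicon scores as undeleted. Until then, report the day 10 ratios as upper bounds that assume no retained circles.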